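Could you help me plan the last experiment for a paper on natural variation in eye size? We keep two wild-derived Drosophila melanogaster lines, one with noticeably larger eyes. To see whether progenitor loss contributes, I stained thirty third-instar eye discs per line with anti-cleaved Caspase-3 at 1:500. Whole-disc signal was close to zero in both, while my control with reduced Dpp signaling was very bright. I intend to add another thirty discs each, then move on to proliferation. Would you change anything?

What catches my attention is that your only bright sample has induced death, whereas your question concerns normal development. Anti-cleaved Caspase-3 can detect the former well and still miss the latter. Your lines could differ without this stain showing it, however many discs you add.

Anti-cleaved Dcp-1 may reveal apoptotic progenitors in a band just ahead of the morphogenetic furrow. The evidence for this is narrow, and some labs get nearly blank normal discs with it for unknown reasons. Use your next larvae to find out how it behaves in your lines.

1. Split sibling discs from each line between the two antibodies, as both are rabbit. Start anti-cleaved Dcp-1 (Cell Signaling, Asp216) at 1:200. Keep the Dpp control to confirm that the procedure worked.
2. Counterstain with phalloidin to find the furrow. Acquire confocal stacks with the same settings for both lines, and inspect the strip immediately anterior to it.
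3. Make maximum projections and draw around the eye field anterior to the furrow. Your whole-disc measurement would dilute anything concentrated there.
4. Pick a threshold that captures labeled cells and apply it to the entire Dcp-1 series.
5. For each disc, divide Dcp-1-positive pixels inside the outline by all pixels inside it. Compare this index between lines. It measures labeled area, so don't present it as deaths per hour or use it to rescale your old scores.
6. If you find signal, knock down *reaper*, *hid* and *grim* together in progenitors, for instance with *optix*-GAL4. Specific signal should drop almost to zero.
7. Report the marker, where the signal lies and the index for each line.

For now, say that Caspase-3 labeled few cells but may underdetect normal apoptosis. Should Dcp-1 also come out nearly blank, say that neither marker detected much under your conditions. Moving on to proliferation would then be sensible, although you would not have excluded cell loss.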